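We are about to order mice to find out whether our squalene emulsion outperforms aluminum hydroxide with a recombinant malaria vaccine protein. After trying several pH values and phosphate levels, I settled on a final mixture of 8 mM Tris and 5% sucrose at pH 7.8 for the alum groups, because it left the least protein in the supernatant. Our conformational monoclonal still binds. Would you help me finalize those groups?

Make your main alum candidate with 140 mM NaCl in the injected mixture. Your buffer supplies hardly any ions, which can leave alum underperforming despite thorough adsorption and bias the comparison toward squalene. Confirm solubility, epitopes and binding again, and tolerate a fall to around three-quarters bound. Give 0.1, 1 and 10 µg of protein on equal amounts of aluminum, and let antibody responses determine the benchmark. Salt's benefit is not established across antigens, so test both buffers if numbers allow. Otherwise, take the salted one.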